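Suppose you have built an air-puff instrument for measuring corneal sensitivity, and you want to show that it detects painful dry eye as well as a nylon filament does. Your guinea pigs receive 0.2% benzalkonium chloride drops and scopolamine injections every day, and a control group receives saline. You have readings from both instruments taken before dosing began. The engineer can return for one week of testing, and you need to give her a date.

Most people would invite her after a week, borrowing a mouse schedule. But around day 10 these corneas are injured, sometimes ulcerated, and almost numb, so she would be measuring the opposite of what you intended. By day 21, under the same dosing, they have largely healed and become hypersensitive. Book her from day 21, confirm that ulcers and swelling have mostly cleared and filament sensitivity exceeds that of controls, and continue both agents throughout testing. This timing comes from one laboratory, so leave room to retest later.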